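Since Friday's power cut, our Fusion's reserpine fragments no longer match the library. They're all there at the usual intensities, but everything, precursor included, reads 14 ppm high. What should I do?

The Orbitrap almost certainly just needs a mass calibration. A uniform 14 ppm shift with normal intensities means fragmentation is fine and the mass scale has moved, which is common after a shutdown disturbs the temperature of the analyzer and electronics.

First check that the vacuum readings are back to their usual values, the cooling is running and the room temperature is steady. If the instrument vented and the ultrahigh vacuum hasn't recovered, bake it out and let it cool as the manual describes. If it has only just been restarted, give it several hours, ideally overnight, or the calibration will drift.

Then infuse fresh calibration solution, get a stable spray and run the positive Orbitrap mass calibration, followed by negative if you use it. Protonated reserpine should read within about 3 ppm of m/z 609.2807. Check again a few hours later and the next morning. If calibration fails or the error returns despite stable vacuum and temperature, call service with those readings.

Anything acquired since Friday should be recoverable by recalibrating against a known ion in each run, so there's no need to loosen your library tolerance. For future runs, a lock mass or EASY-IC, if fitted, will take care of small drifts.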